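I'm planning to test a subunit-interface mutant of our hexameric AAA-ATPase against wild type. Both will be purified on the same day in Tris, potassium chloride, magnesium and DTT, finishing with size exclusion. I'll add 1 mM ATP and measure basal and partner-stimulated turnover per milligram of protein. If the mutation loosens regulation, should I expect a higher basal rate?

Unequal expression is what people usually raise, but rates per milligram take care of that.

Your prediction assumes that one route from cell to cuvette preserves the character of both proteins. When subjects have different requirements, matched handling can change one more than the other. Lung cells made from stem cells, for example, lose their characteristic markers when given the supporting fibroblasts that tissue-derived cells require, so the matched comparison misdescribes them.

Your matched handling is a purification with no nucleotide. You might see the higher rate, but an overactive mutant can also look normal after this treatment, and a responsive one can seem deaf to its partner. You could abandon a correct hypothesis. I can't predict which will happen, as the mechanism isn't established.

What is known is that purification nucleotide can govern mutant phenotypes in at least one AAA-ATPase, and brief contact with ATP doesn't level things out. Make four preparations by splitting both pellets before lysis: each protein without nucleotide, and each with 1 mM ADP all the way through size exclusion. Use a dye assay for concentration and equalise final ADP. Compare basal and stimulated rates within each condition, repeat from independent cultures, and don't call the mutation silent unless it matches wild type both ways.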